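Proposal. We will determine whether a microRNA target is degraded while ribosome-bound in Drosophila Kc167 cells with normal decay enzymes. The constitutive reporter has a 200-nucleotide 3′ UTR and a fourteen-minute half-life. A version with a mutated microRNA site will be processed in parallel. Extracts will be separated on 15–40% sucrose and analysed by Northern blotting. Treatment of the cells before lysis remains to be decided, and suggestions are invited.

Review. Many readers will fear that fragments could come from nonspecific breakage during lysis, but the mutated-site control would reveal that, as it undergoes the same handling.

My concern is that the study seeks a brief stage in a molecule's destruction within a population that is always gaining new members. In such a population, the untouched greatly outnumber those caught midway. Here the constitutive promoter keeps adding full-length reporter, so even with ribosomes perfectly preserved, fragments may barely register. Target and control could both appear fragment-free, and the authors would overlook the process they set out to find.

I recommend blocking transcription for approximately one half-life and then arresting elongation with emetine. Transcripts made earlier will continue into decay with no successors, which should raise the proportion of fragments without any change to enzymes or reporter. Begin with 5 µg/mL actinomycin D for fourteen minutes, add emetine to 100 µg/mL in the same medium, and harvest ten minutes later. Resist a much longer block, since four half-lives leave only about 6% of the intact message.

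The supporting evidence is qualitative and comes from S2 cells, so a pilot is needed in this line. It should confirm an unchanged polysome profile after actinomycin D, and compare the proposed interval with a shorter one and with emetine only. Probe both ends of the coding region, and adopt the treatment that most favours 3′-only fragments over full-length RNA while leaving enough signal to read.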